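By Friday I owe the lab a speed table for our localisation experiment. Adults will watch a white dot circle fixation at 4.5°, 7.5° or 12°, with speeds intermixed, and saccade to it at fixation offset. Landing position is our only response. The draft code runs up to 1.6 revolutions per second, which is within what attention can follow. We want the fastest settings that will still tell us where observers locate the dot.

What limits us is the saccade, which starts falling short while attention is still coping. At the draft's top rate on our widest orbit, I would expect to lose over 40% of the amplitude. The likely source is saccade programming, so I could not call those endpoints perceived positions.

First, I convert rate f and radius R to linear speed, v = 2πRf. Predicted gain, or amplitude over radius, is about 0.39 + 0.56 exp(−0.010v).

Second, I pick a minimum gain g. The decline is smooth, so this is my judgement. Using v_max = −100 ln[(g − 0.39)/0.56], I get about 9°/s for 0.90, 20°/s for 0.85 and 31°/s for 0.80. I will take 0.85.

Third, I divide 20 by 2πR. My table reads roughly 0.7, 0.42 and 0.26 rev/s in order of increasing radius. Any rate used on all three orbits stops at 0.26.

Fourth, I pilot still dots and speeds bracketing each entry. The dot will disappear as the eye starts moving, to limit adaptation, and I will keep short landings because they are the very thing I am checking. The constants are only starting values, and rate plus radius might describe gain about as well. I will refit with random effects for observers, test radius beyond linear speed, and update the table.

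Fifth, I examine everyone's gain and peak velocity individually, fitting peak velocity = a√amplitude on still trials and flagging moving trials that fall below it.

Sixth, I treat direction apart from amplitude. On the 12° orbit at these rates, saccades should aim where the dot was about 80 ms before launch. The directional standard deviation should be near √[6.5² + (360f × 0.087)²], or about 10° at 0.26 rev/s.

Should anyone insist on 1.6 rev/s, I will suggest a perceptual judgement made without leaving fixation.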